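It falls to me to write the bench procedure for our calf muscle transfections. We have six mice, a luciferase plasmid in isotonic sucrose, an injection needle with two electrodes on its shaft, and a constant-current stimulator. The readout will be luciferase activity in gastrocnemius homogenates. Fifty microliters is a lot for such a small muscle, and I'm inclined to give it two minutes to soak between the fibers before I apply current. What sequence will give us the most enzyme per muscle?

My soaking step assumes that the site stays the same while the DNA spreads, and it doesn't. Sucrose lowers local conductance in living mouse muscle, but even with a bolus this large, about 40% of the drop is gone in a minute. Expression after that minute is roughly half what immediate pulsing gives. I would still get far more enzyme than from injection alone, so I could easily mistake a weakened result for a good one.

Since V = I/G, recovering conductance means less voltage at my fixed current, and so a weaker field. That is probably what costs the expression, though DNA could also be dispersing or degrading. I don't need to separate those causes, because pulsing straight away deals with each.

So the soak comes out. My first written step will be to program five 4 ms square pulses at 50 mA, limited to 120 V. Then I'll insert the needle in the anesthetized mouse until the first electrode passes the fascia, inject 50 µL, advance the last 2 mm, and pulse immediately.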